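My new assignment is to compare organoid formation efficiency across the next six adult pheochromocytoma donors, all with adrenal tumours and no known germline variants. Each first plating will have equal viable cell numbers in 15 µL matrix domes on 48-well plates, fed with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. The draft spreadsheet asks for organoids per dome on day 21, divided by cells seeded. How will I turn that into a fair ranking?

The numerator has to change first. These cultures produce organoids beyond the matrix, while the cells within it often pull together into a dense cluster. A productive donor could score almost nothing per dome, and I have no correction factor for the missing share.

For each well, I'll calculate efficiency as 100 × (outside organoids + inside organoids) ÷ viable cells seeded. I'll record the two locations separately and tally clusters on their own. That takes 4× scans of the entire floor and the full height of the dome, a common size cutoff, and baseline images to rule out clumps that I plated.

Day 21 alone won't do either. Outside growth can show from roughly a fortnight, but some donors take longer, so I'll scan weekly until first passage, allowing five to nine weeks.

Feeding mustn't remove what I'm counting, so I'll pipette slowly from an empty patch and examine what comes off. I'll rank donors on whole-well efficiency at matched ages, then collect medium, floor rinse and dome, keeping organoids and clusters alike.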